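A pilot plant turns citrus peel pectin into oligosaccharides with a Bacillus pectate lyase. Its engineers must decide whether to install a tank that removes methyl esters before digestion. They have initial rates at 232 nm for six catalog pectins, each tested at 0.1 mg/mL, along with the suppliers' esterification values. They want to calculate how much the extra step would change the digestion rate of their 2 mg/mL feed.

Begin with what generates each reading. At concentration S, a pectin is cleaved at v = Vmax·S/(Km + S). The rate ratio for pectins A and B is therefore

R = (VmaxA/VmaxB)·(KmB + S)/(KmA + S).

In dilute solution, R approaches the ratio of Vmax/Km values. At saturation, it approaches the ratio of Vmax values. Methylation can move Km tenfold while moving Vmax only about threefold or less, so a bench advantage may vanish or reverse in the feed.

Moreover, those constants belong to a whole product. Catalog pectins differ in length, which can predict activity better than methylation does. Crediting all of R to methyl groups could therefore justify a useless tank. The calculation needs the methylation effect at fixed length and at process concentration.

1. Collect about fifteen pectins, including the feed, polygalacturonic acid and different products of similar methylation. Leave out rhamnogalacturonans.

2. Determine apparent number-average molecular weight (Mn) by pullulan-calibrated size-exclusion chromatography, noting broad or low-mass peaks.

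3. Assay galacturonic acid (GalA) colorimetrically. Saponify, then express methanol and acetate as molar percentages of GalA, giving DM and DA.

4. Record initial rates at 0.5 mg/mL, pH 8 and 1 mM calcium.

5. Convert predictors to z = (value − mean)/SD and fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square permits an intermediate optimum. The size relationship is only correlational and varies by enzyme, so let b3 show whether it applies here.

6. Confirm that DM and Mn are not strongly correlated, and repeat the fit omitting each pectin.

7. Fit saturation curves over 0.01–2 mg/mL for equally long, high-Mn pectins near 0, 55 and 80% DM. Without an approach to saturation, report only Vmax/Km. Declining rates at the top may indicate calcium thickening.

If regression and kinetics agree, evaluate R at 2 mg/mL for the pair closest to treated and untreated feed. Use that ratio to cost the tank.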